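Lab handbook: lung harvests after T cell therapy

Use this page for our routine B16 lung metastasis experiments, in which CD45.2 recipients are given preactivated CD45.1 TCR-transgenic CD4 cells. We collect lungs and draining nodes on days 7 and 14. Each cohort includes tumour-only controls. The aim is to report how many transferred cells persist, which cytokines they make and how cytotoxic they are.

1. **Record input purity and CD4 staining.** Later CD4-negative cells might have grown from pre-existing ones.
2. **Count every live CD45.1+ singlet as a donor, without CD4 enrichment or gating.** This is the critical step. Many lung donors can lack CD4 by day 7, and excluding them understates numbers and cytotoxicity while exaggerating cytokine co-production. Tumour-only controls define background.
3. **Next, divide donors by CD4.** Take proportions from unstimulated tubes for every organ and day, because restimulation can depress CD4.
4. **Tabulate counts, granzymes and peptide-induced cytokines for the total and both subsets.** Neither subset represents the whole.
5. **Verify the negatives.** Require TCRβ and exclude CD8, B-cell, NK, myeloid and erythroid markers to rule out contaminants.
6. **Test killing directly, since evidence across specificities is lacking.** Incubate each sorted subset for 16 hours, at ten effectors per target, with equally mixed, differently labelled MHC-II-positive targets bearing cognate or irrelevant peptide. Percent killing is 100 × (1 − R/R₀), where R is the surviving cognate-to-irrelevant ratio with effectors and R₀ is that without.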